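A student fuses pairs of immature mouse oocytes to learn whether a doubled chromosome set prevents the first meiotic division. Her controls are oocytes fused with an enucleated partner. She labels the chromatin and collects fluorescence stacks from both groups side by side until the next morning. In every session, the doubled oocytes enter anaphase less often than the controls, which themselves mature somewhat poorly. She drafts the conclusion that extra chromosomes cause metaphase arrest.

**Question 1. Do matched settings and consistent repeats justify her conclusion?**

No. Doubling the chromosomes might make oocytes more easily harmed by imaging, which would produce the same misleading gap in each session. Her weak controls already hint at stress. So far, she can claim only that fewer doubled oocytes divide while being filmed.

**Question 2. Which experiment should come next?**

She should allocate doubled and control oocytes from every batch to filmed and unfilmed dishes, with the same label, fusion procedure, medium and timing. She should then score polar body extrusion in all four at once and verify segregation on chromosome spreads.

**Question 3. How should she interpret the counts?**

She subtracts the doubled group's dividing fraction from the controls' fraction, once for filmed dishes and once for unfilmed dishes. The unfilmed gap is what she can assign to doubling itself, and the difference between gaps estimates how much depends on imaging. If the unfilmed gap vanishes, with a confidence interval tight enough to rule out a meaningful defect, the arrest is imaging-dependent.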